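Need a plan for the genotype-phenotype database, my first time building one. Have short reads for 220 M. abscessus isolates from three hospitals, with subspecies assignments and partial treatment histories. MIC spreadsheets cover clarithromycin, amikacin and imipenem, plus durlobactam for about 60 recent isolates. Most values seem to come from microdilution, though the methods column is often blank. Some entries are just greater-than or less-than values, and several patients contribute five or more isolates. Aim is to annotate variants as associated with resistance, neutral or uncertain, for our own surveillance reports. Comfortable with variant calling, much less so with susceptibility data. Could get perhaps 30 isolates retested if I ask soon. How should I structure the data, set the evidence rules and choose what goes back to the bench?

I'd use SQLite with linked tables for patients, treatments, isolates, variants and MICs. Give each measurement its own row, with original entry, operator, value, range tested, method, medium, laboratory and reading day. Keep ">16" as a bound and blank methods as unknown, and derive categories using versioned CLSI breakpoints. Ask the laboratories about methods now, especially whether durlobactam was tested alone, and in broth or on agar.

Seed the catalogue with established mechanisms: rrl 2058/2059 and rrs 1408 (E. coli numbering), plus erm(41), where intact T28 predicts inducible resistance and C28 or truncation generally doesn't. Clarithromycin susceptibility needs a day 14 reading unless erm(41) is nonfunctional.

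Analyse within subspecies, counting each variant once per patient and checking for shared clones. As working rules, call a variant associated if it is established, or arises in at least three independent lineages with MICs fourfold higher and no known explanation. Call it neutral if it occurs in five or more unrelated, reliably susceptible isolates. Everything else is uncertain, probably including nearly all imipenem and durlobactam candidates, since imipenem MICs are noisy and durlobactam has no breakpoint. For durlobactam, require agar MICs for a neutral call, because broth can hide resistance, notably from loss of the penicillin-binding protein PonA1. Flag ponA1 frameshifts and premature stops as suspected resistance, clinical significance unknown.

Book the retests now: twelve genotype-phenotype mismatches, including any ponA1 disruptions, four within-patient pairs with MIC shifts or durlobactam exposure, and ten representative isolates across hospitals, favouring unknown methods. Request blinded microdilution with a QC strain and day 14 clarithromycin readings, and test the stock you sequenced. Add durlobactam agar dilution on 7H10 for the ponA1 isolates and exposed pairs, with baselines alongside.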